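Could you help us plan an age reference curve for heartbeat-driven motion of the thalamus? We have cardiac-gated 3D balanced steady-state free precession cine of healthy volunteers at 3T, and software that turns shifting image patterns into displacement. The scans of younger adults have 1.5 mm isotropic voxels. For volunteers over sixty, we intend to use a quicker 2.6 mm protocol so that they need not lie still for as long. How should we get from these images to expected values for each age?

Change the protocol for the older volunteers before you fit anything. In this kind of human brain cine, phase-based optical flow with 3D q-aMRI gives larger displacements when voxels are coarser than about 1.8 mm. You might expect the quick scan to blur motion and err on the low side, but it reads higher. Your curve could therefore climb after sixty, or conceal a real decline, simply because the protocol changes there.

1. Scan every age group at 1.5 mm isotropic. That matches what you already hold and lies within the 1.2 to 1.8 mm range where motion fields are visually consistent. Book longer appointments if you need them.

2. Read the acquired voxel size from the protocol record of every existing scan. Keep any coarse scans out of the reference set, and invite those people back. The size of the increase isn't established, so you have no factor with which to convert their values.

3. Fix one set of processing settings. Pad the volumes to a common matrix, smooth over the same distance in millimetres, and leave the filters unchanged between people. These steps will not let you readmit 2.6 mm scans, because the increase persists after padding and matched smoothing.

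4. Outline the thalamus by the same rule in everyone and extract the same summary, such as the regional mean of peak displacement over the cardiac cycle, in millimetres.

5. Fit that summary against age and calculate your reference intervals from the 1.5 mm data alone.

6. Call the quantity apparent displacement, since a consistent protocol does not show that the values equal the true tissue movement. Print the voxel size and processing settings beside the curve so that later users can match them.

Put the 1.5 mm sequence on the booking sheet for your older volunteers now.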